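Dear colleague,

Certain DNA-coated beads have one job, which is to recognise lead and extract it from water. In dilute salt they seem to succeed, but they also hold cadmium and cobalt, and catch lead even with the wrong sequence. Plenty of indiscriminate sites can imitate a selective one.

Other beads are supposed merely to anchor vesicles while RNA is pulsed inside. They soak up RNA too, exaggerating the apparent cargo. In each case, unplanned binding to a support resembles the success that everyone hoped for. Now to your project.

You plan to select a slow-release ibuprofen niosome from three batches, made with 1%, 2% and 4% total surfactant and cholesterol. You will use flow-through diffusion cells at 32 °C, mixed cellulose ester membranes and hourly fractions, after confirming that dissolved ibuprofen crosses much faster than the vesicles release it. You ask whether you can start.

You also have a support whose stickiness would resemble success. Read membrane for beads, and drug-laden vesicles for metal or RNA. Anything caught arrives late or never, so you might select the batch that adheres best.

I can only suspect this for niosomes. But with quercetin lipid vesicles, two membranes can agree on free drug and still give opposite rankings. Your preliminary check cannot approve the membrane, because the membrane could be causing the difference.

Please first add another polymer of equal pore size. Presoak both in receptor medium, and run the solution and every batch, especially the 4%, about six times on each. Record rate and lag, then sonicate the chopped membranes in ethanol for 15 minutes and assay the ibuprofen. Make your selection on a membrane that shows little delay and keeps little drug with all three batches.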